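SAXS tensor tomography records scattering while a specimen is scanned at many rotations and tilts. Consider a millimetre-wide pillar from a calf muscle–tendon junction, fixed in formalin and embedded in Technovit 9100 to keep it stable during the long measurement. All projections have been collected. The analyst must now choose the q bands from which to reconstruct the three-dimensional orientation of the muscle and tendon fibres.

A diffraction peak requires a regular repeat with electron density contrast. Mechanical strength guarantees neither after embedding, and ethanol alone produces a different final state, so neither predicts which peaks remain.

For a hexagonal myofilament lattice of constant a, q(1,0) = 4π/(√3a) and q(1,1) = √3 q(1,0). Technovit processing can retain this lattice while reducing its constant to roughly 0.7a. Both positions therefore rise by 1/0.7, or about 1.4. Native peaks near 0.17 and 0.30 nm⁻¹ move to roughly 0.25 and 0.43 nm⁻¹, outside the native bands.

Centre the muscle bands by fitting two broad Gaussians plus background to summed equatorial sectors. Shrinkage cancels in the position ratio, so √3 still checks the assignment.

Collagen's axial repeat gives q = 2πn/D, with D near 64–67 nm, but these orders can vanish altogether in this resin, for unknown reasons. Reconstruct from them only if summed meridional profiles show them. Otherwise, locate the tendon by histology.

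The factor 0.7 is empirical and thinly supported, so verify it on a few projections first.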